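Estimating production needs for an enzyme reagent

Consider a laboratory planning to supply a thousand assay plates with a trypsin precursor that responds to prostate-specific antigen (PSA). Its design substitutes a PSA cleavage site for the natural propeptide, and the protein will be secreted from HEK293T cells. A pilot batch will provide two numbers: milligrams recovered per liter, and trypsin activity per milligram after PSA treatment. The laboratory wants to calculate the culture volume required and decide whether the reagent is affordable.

The calculation is simple:

Culture volume = total activity required ÷ (yield per liter × net activity per milligram).

The largest avoidable cost, however, may be set during cloning. Substituting a new site for trypsinogen's acidic propeptide can sharply reduce the activity obtained on activation. Retaining the propeptide ahead of a PSA site can give about four times as much activity per milligram after four hours. At equal yield, a budget based on substitution could therefore call for four times the necessary culture and end a viable project. The mechanism is unresolved, and the figure applies to one PSA site in this host, so it should be measured and not simply applied as a correction.

The pilot should include two constructs. The preferred one runs from signal peptide through the complete native propeptide and PSA site to mature trypsin, with cleavage uncovering the N-terminal isoleucine. The other is the original design. Both receive the same C-terminal His tag.

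First compare secretion by blot, then purify each protein and record its yield and purity. Evidence that substitution also reduces yield is limited, so use the measured values. Next, incubate equal amounts at 37°C with and without 10 μg/mL PSA. About four hours is workable when the propeptide is retained, but follow cleavage and activity through 24 hours. Subtract untreated from activated Vmax, and divide by the mass assayed to obtain net activity per milligram. Should both proteins fail, check the site and the PSA with a free peptide.

Retention has a price, because enterokinase still activates the precursor. A reagent that must remain silent around enterokinase needs that site removed, and a non-cleavable spacer is an unproven option to try. For other uses, base the budget on the construct that retains the propeptide, unless the pilot shows that plain substitution does just as well.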